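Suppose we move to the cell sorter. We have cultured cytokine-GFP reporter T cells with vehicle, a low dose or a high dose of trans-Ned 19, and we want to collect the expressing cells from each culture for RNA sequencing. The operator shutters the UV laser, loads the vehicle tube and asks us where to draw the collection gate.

Ask for three gates. Trans-Ned 19 can register as GFP even with UV shuttered, so a vehicle gate may collect more nonexpressing cells as the dose rises, sort after sort. Bring GFP-negative cells handled identically at each concentration, including vehicle. Put a boundary at each control's 99.5th percentile, and sort each reporter culture against its own boundary. Only one laboratory's evidence supports this warning, so let those tubes show whether your sorter sees a shift. Do it beforehand, because you cannot regate a lysate.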